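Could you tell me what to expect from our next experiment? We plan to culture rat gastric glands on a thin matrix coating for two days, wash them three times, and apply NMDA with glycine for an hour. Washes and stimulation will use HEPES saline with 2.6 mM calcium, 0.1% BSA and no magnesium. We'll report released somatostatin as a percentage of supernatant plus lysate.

Your calculation assumes that cells which settled in one liquid will stay put through several changes of another. Attachment is often conditional, and departed material is easily mistaken for an effect on what remains. Enzymes lightly crosslinked on mineral particles withstand ordinary washes, yet leach into a releasing solution, so the particles look inactivated.

I suspect your saline could be such a solution for the glands. Any lost in the washes would lower your signal. Any lost during stimulation would be missing from the lysate, raising the percentage and suggesting secretion that never occurred.

My reason is that established intestinal crypt cultures can lift rapidly in Mg²⁺-free buffer despite its calcium, probably because integrins need Mg²⁺. The evidence is limited, and I can't say that gastric glands will follow suit. Nor would a tolerant cell line, such as GLUTag, settle it.

Put 1.2 mM Mg²⁺ in your washes and, for now, your stimulations, accepting that residual channel block makes a negative result inconclusive. Take spare wells through the whole procedure at 1.2, 0.6, 0.3 and 0.1 mM, counting glands in the same fields before and afterwards. Adopt the lowest concentration at which attachment, LDH leakage and secretion match those at 1.2 mM.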